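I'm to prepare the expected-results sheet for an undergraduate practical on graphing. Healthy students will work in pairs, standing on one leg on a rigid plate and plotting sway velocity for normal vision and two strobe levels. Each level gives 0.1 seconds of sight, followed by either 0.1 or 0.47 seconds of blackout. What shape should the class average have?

It's tempting to sketch a staircase, but one button here governs both how much is removed and how often. Two changes tied together can cancel, leaving a flat response to an apparently stronger treatment. The longer blackout takes occlusion from 50% to 82.5% while slowing the cycle from 5 Hz to 1.75 Hz. Perhaps gentler flicker offsets the lost vision, though the cause isn't established. If I promise a staircase, students will blame their technique for good data.

The sheet should say that strobe levels aren't ordered doses, and that healthy sway in this stance plateaus by about half occlusion. I'll draw one jump of roughly 50% above baseline, then a nearly flat stretch. Students will calculate occlusion and frequency, plot the settings as separate categories, and swap the testing order between partners.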